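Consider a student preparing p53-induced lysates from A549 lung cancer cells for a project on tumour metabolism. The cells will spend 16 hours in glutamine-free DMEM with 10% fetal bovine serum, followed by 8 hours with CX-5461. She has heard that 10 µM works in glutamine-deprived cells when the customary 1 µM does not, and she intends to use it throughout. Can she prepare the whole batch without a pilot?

No. Glutamine withdrawal suppresses p53 induction by 1 µM CX-5461 in several cancer lines, but rescue at 10 µM appears to be established only in HCT116. There, the lower dose fails even to reduce pre-rRNA, so a working p53 pathway can look broken.

She should compare vehicle, 1 and 10 µM, with and without 4 mM glutamine, and include the MDM2 inhibitor AMG 232 as a positive control. Each condition needs a p53 immunoblot and RT-qPCR of the pre-rRNA 5′ external transcribed spacer, both expressed relative to vehicle in the same medium.

If 1 µM lowers pre-rRNA and raises p53 without glutamine, she can keep it. If it does neither, 10 µM is the first alternative to examine. A fall in pre-rRNA alone directs attention to translation and the positive control, whereas a rise in p53 alone calls for a γH2AX measurement to look for DNA damage. If nothing moves at either dose, she should check the stock and nascent RNA synthesis. She should then prepare her batch at the lowest dose that moves both readouts.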